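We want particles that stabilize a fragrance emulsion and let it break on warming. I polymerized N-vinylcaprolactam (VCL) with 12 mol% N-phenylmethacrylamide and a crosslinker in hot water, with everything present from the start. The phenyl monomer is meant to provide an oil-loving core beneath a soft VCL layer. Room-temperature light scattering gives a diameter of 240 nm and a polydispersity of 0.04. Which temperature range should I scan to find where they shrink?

Your phenyl group sits right beside the backbone, on a monomer likely to react faster than VCL. Pyrazole methacrylamides with that arrangement can form uniform particles containing virtually no VCL, so a narrow distribution cannot establish your soft layer. Whether your monomer does likewise, and at what loading, needs testing.

Before scanning, measure size at just 20 and 50 °C. Also dialyze, dry and weigh a portion for proton NMR in CDCl₃, with a weighed standard whose peak avoids your polymer's signals. Benzyl benzoate would overlap the phenyl region.

Comonomer moles are n = n_standard × (I/H)/(I_standard/H_standard), with I the integral and H its proton count. For m grams of sample and comonomer molar mass M, VCL moles are v = (m − nM)/139.2, ignoring crosslinker. Check n/(n + v) against 0.12.

Unchanged size together with absent poly(VCL) peaks means VCL was left out. In that event, try a long-spacer methacrylate, a lower loading, or adding the comonomer about three minutes after initiation. Then measure composition again, because enrichment may persist.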